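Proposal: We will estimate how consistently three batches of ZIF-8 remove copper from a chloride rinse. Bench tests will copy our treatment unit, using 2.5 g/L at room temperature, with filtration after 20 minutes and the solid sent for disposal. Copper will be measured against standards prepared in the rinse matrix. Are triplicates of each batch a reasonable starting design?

Review: Matrix interference is the obvious concern, but your matched standards cover it.

I did pause over a brief test on an unstable solid, since such materials can shed what they have captured if they stay in the liquid. ZIF-8 can do this with copper, probably through weak binding and framework collapse, leaving equilibrium uptake a fifth to a quarter below the early value. Reports are mixed, so anyone claiming an equilibrium capacity should check with a time course.

Your unit, however, separates solid from water at 20 minutes, just as the test does. Whatever longer contact might release cannot reach the treated rinse. Go ahead with triplicates, compare the scatter within and between batches, and report the result as removal at 20 minutes.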